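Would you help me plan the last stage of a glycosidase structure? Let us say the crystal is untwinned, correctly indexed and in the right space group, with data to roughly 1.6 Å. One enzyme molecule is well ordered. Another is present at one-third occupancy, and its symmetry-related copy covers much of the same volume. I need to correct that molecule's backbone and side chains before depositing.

Your present map overlays two weak molecules, and rebuilding may go considerably faster in a temporary tripled cell. Choose an axis giving clash-free packing, triple its reflection index, and model three ordered copies plus one weak copy at full occupancy. Extend free-R flags to unmeasured reflections, keeping the originals. REFMAC5 fills those reflections from the model, which disentangles the density but contributes no experimental information. Check geometry and rotamers closely. Then return to the true cell with the weak molecule at 0.33, refine, inspect R-free and difference density, and deposit that version.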